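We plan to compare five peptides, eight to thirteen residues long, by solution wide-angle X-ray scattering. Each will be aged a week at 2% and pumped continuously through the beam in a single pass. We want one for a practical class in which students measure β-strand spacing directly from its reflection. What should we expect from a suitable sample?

Radiation damage is the usual worry, but your flow keeps replacing the exposed material.

Sorting different peptides by one signal can be risky, because a structure that doesn't give the signal gets called absent. Indeed, β-sheet fibrils can lack the 4.8 Å reflection, perhaps through oblique packing, and show a peak near 6 Å that may come from unusually close sheet stacking. Some of your five could do this.

That causes an error only when a missing peak is taken to mean missing sheets. Your students need the reflection itself, so a sample without it is unsuitable whatever its structure.

Run the comparison as planned and subtract the solvent background. A suitable sample will show a distinct peak near q = 1.31–1.34 Å⁻¹, which d = 2π/q converts to 4.7–4.8 Å. Choose the peptide that shows it most clearly.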